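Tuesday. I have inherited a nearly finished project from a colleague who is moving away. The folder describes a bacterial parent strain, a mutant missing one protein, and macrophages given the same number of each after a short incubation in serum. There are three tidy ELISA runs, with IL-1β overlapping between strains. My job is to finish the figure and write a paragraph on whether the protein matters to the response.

What did these macrophages actually eat? Nothing in the folder tells me. A weaker mutant taken up in greater numbers could produce exactly this overlap, and another ELISA would simply repeat the bias.

So I need both strains, with and without opsonization, on one day. I'll count the inocula, spin, give them half an hour, kill the outsiders with an hour of validated antibiotic, then wash, lyse and plate. Internal count over input count, times 100, is my uptake. Sister wells can give me later cytokine and survival, and two-color staining will reveal ingested bacteria that died early.

I mustn't seize on a higher mutant count as the answer, though. External bacteria might drive release, and serum coating might itself dampen it. I'd believe in masking only if a verified cytochalasin D block, run on both strains, also lowered IL-1β, or if the mutant fell short at matched internal loads.

Today I can write only that serum-opsonized strains induced similar release at equal input, and that the protein's contribution is unresolved.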